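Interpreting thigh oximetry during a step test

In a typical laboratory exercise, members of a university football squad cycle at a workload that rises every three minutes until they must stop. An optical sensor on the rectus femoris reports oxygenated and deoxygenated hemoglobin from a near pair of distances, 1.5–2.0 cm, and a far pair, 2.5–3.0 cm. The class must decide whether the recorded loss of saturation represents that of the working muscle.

Most students overlay the near and far traces and, finding them close, conclude that both represent muscle. This shows only that the choice of pair matters little. Pigment dims all distances about equally and scarcely affects the slope used to calculate saturation. Fat is thick enough to form part of both sampled volumes, and its saturation changes less with effort. It can therefore flatten both traces together, even in lean players.

A useful test requires each player's adipose thickness at the sensor site. For each pair, sum the two hemoglobin forms to obtain HbT, and express the oxygenated form as a percentage of it. Subtract this saturation at exhaustion from its value during light pedaling. Regress that loss on thickness, reporting the slope and confidence interval. Also calculate 100 × (HbT_far − HbT_near)/HbT_near, which suggests layering when positive.

If losses shrink as fat thickens, and sex and fitness do not account for it, call them probably attenuated. One squad may be too small or uniform to reveal a trend. The supporting evidence is modest and does not establish how much desaturation is missed.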